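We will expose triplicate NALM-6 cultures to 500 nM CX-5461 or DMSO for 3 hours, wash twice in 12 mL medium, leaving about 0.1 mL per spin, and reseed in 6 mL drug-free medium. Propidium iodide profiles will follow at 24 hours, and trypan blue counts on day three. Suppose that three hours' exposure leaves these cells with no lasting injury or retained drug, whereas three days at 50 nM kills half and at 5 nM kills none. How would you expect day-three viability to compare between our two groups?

The comparison depends on whether enough CX-5461 survives the washes to turn a brief pulse into a three-day exposure. This deserves checking, because the starting concentration is ten times one that kills half the cells when present continuously. Any resulting death could be mistaken for a lasting effect of the pulse.

After the first spin, about 0.1 mL of 500 nM medium remains. Adding 12 mL dilutes it roughly 120-fold, to about 4 nM. The second wash brings it to about 0.035 nM, and reseeding the last 0.1 mL in 6 mL gives a further 60-fold dilution, to about 0.0006 nM. That is more than 8,000 times below the 5 nM stated to kill no cells.

The margin also tolerates imperfect technique. Leaving 0.5 mL at every spin would give only about 0.07 nM in the final culture. To reach even 5 nM, about 12% of the entire original dose would have to get through if the treated culture were 0.5 mL, or about 1% if it were 6 mL, which two well-mixed washes would not allow. Drug held inside cells could escape this dilution, but retention is excluded by the supposition, as is lasting injury from the pulse itself.

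The spins and resuspensions might cost a few cells. However, both groups receive the same handling, and ordinary washing is well tolerated by a suspension line such as NALM-6, so it should not create a difference between them.

Day-three viability should therefore be essentially the same in the CX-5461 and DMSO groups, at the usual level for healthy cultures, roughly 90% or more provided they have not overgrown. The 24-hour propidium iodide profiles should likewise show no drug-related rise in dead or sub-G1 cells. The two washes are sufficient as planned.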